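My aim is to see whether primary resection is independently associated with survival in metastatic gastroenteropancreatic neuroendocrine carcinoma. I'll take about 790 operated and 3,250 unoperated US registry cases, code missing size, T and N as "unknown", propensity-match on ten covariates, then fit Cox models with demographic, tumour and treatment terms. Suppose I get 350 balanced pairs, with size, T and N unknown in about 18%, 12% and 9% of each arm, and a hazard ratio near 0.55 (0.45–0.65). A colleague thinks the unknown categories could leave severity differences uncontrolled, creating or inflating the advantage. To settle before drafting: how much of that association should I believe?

"Unknown" means different things in the two arms. Resected patients usually have a pathology report, while unoperated patients may be unstaged because they were too ill for a full work-up, so equal percentages don't guarantee equal severity.

The gaps tend to overlap, though, and probably involve about a quarter of matched patients. Even if hidden severity doubled the unoperated hazard throughout that quarter, correcting it would move 0.55 only to roughly 0.65. Erasing the association would take something like a tenfold difference. The unknown categories could therefore inflate the advantage modestly, but are very unlikely to have created it. A complete-case estimate can show my colleague how much they contribute.

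I should believe that resection is substantially associated with longer survival, independently of the recorded covariates. I'll report about 45% lower hazard of death (HR 0.55, 0.45–0.65), applying to patients like those in the 350 pairs. The wording stays "associated with", since a registry cannot separate the benefit of surgery from the fitness of those chosen for it.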